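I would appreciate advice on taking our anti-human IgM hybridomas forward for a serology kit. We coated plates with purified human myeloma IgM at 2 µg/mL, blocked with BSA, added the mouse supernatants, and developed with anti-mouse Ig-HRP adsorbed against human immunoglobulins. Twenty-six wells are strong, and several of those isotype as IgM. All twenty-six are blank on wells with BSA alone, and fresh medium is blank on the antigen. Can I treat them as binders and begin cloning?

Yes, you can. IgM-class hits are suspect when the antigen is held by polyclonal anti-human IgM, because that serum can also catch mouse IgM, which an anti-mouse Ig conjugate then reports regardless of specificity. You put purified antigen straight onto the plastic, so there is no capture serum to do this. Your detector is suitable, and the IgM hits remain candidates along with the rest.

Your controls cover the ordinary alternatives. The medium wells show that the conjugate does not recognize the coat, and the BSA wells argue against antibodies that stick to blocker or plastic.

Expand the positive cultures, freeze backups, and repeat the ELISA with fresh supernatant. Then test them on directly coated human IgM from another source and on human IgG. This removes antibodies against the myeloma protein's idiotype or against light chains, neither of which would suit your kit. Clone the remaining cultures by limiting dilution, rescreen with the same assay, and choose among the stable clones by how well they perform in the intended kit format.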